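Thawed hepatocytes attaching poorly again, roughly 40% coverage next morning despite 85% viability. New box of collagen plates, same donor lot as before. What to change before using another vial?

With the same donor lot and good viability, I'd suspect the new plates first, provided this lot has attached well before. Check that they're collagen I and in date, and coat some wells fresh with rat tail collagen I at 50 µg/ml for an hour, then rinse.

Split the next vial between new plates, freshly coated wells and the old batch if any remains. Thaw for under two minutes, spin at about 100 g for 8 to 10 minutes for human cells, and seed around 150,000 to 200,000 viable cells per cm² in warm plating medium with serum. Shake crosswise, never swirl, and change the medium after 4 to 6 hours.

If only the new plates fail, replace them. If everything fails, check the medium and storage history, and ask the supplier about the lot's plateability.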